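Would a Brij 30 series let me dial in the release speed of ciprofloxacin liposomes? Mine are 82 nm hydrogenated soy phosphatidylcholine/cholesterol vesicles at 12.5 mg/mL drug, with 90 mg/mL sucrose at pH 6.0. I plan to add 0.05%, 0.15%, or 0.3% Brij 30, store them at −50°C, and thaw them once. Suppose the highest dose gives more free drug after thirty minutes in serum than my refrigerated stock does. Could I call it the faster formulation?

That reading would not show it, because it includes drug that was free before incubation began. Across your Brij 30 range, freezing at −50°C frees roughly a twentieth to a fifth of the drug. Meanwhile, freeze-thaw roughly halves early release of the encapsulated remainder. More Brij 30 does raise that rate somewhat, but only to about two-thirds of the unfrozen rate. You would mainly be adjusting the burst.

Equilibrate with surfactant for thirty minutes before freezing, and include a frozen sample without surfactant alongside your refrigerated control. Thaw at room temperature, vortex, and assay promptly. For each sample, measure percent free drug in 50% serum at 37°C at the start (R0) and after thirty minutes (R30). The starting value must be taken after thawing, when most of the burst has appeared.

Plot R0 against dose to see the burst. Then plot 100 × (R30 − R0)/(100 − R0) to see how quickly the trapped drug leaves.

Use Brij 30 to set the immediate dose, and keep the liposomes unfrozen if you need their original speed.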